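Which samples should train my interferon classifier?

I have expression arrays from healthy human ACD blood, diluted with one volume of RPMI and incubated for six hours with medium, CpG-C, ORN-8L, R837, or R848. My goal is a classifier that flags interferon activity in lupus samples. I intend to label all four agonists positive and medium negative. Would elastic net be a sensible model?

Elastic net is reasonable, but fix the labels first. In that preparation, the oligonucleotides CpG-C and ORN-8L are likely to induce mainly IL-1/NF-κB genes, without the interferon familiar from PBMCs. The small molecules R837 and R848 do induce interferon there. Pooling all four could teach your model to call ordinary inflammation interferon activity.

Findings vary across laboratories, so verify this in your arrays. For every sample, compute fold changes over the same donor's medium well. Record the percentage of IFIT1, ISG15, MX1, and RSAD2 that at least doubled. Do likewise for IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA.

Use conditions with confirmed interferon induction as positives, remembering that R848 also causes inflammation. If the oligonucleotide samples show inflammation alone, they make useful negatives, because they force the model to distinguish the programs. Add blood treated with recombinant IFN-α if you can, as a cleaner positive. Since expression helped determine your labels, validate the classifier on separate patient samples with an independent measure of interferon.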